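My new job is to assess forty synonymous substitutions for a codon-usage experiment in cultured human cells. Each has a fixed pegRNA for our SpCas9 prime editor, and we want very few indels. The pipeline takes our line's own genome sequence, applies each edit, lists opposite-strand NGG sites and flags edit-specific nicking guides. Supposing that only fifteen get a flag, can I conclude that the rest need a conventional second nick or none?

Most people would worry about differences from the reference genome, but we're using the line's own sequence. My concern is that "not flagged" would become "not possible" on the strength of one exact-match rule. A rule describing the commonest kind of success is blind to the less usual kinds, so its count runs low. I remember this from RNA crosslinking: score only a protein's main gel band, and you can miss binding by a scarce, slower form, whose difference is unexplained.

NGG is my main band. An edit-specific guide has to overlap the edit, so the window is narrow and will often lack that PAM. I could say only that twenty-five edits lack an NGG option. Going further might consign some to guides that nick unedited DNA and add indels, or to needlessly low editing.

The fact I need is that ordinary SpCas9 can deliver a useful second nick from a weak NAG PAM. I'll rerun with both PAMs and no minimum nick distance, which should roughly double the candidate guides. I can't count them as working yet, because the evidence is narrow and single-base edits may discriminate poorly. I'll prioritise newly created PAMs and edits within about ten bases of the PAM, then sequence replicates with untreated and pegRNA-only controls. Only where no edit-specific guide improves editing within our indel limit will I try NGG guides 40–100 bases away, omitting the nick if those fail too.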